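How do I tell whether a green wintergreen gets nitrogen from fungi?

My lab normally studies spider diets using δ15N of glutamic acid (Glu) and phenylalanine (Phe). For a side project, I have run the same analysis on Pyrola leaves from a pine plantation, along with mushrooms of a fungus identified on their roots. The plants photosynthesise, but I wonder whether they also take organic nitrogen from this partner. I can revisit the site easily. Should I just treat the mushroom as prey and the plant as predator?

No, because that assumes the consumer inherits its Phe value from its food. Spiders roughly do, but in plants that feed on fungi, Phe can be about 10–20‰ heavier than in the fungus, with Glu barely altered. A Phe mismatch therefore does not rule out your mushroom. The rise in Phe also masks the earlier rise in Glu within the fungus, so TP = (Glu − Phe + 8.4)/7.6 + 1 can return a trophic position of 1 or lower despite real uptake.

You need to follow each amino acid on its own, and above all you need neighbouring plants as references.

1. Go back and mark replicate plots of about 2 × 2 m. In each, collect Pyrola and several fully autotrophic species, avoiding orchids and other wintergreens.
2. Match organ and age, ideally using young leaves without fungus. Developmental stage alone may shift values by a few per mil.
3. Work out ε = Pyrola δ15N − the plot's autotroph mean for Glu, then repeat for Phe. Compare each with how much the references vary.
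4. Work out Pyrola minus fungus for both. Clean mushroom tissue is best, and heavily colonised roots are a crude substitute. Lacking either, use autotroph Glu + 6.5‰ and autotroph Phe − 0.7‰, although that merely reuses your reference data.
5. Look for two clearly positive ε values, together with a bigger gain over the fungus in Phe than in Glu. That combination supports uptake. There is no need for εPhe to exceed εGlu.
6. Verify that the mushrooms have a TP of around 2–3, and see whether bulk δ13C, δ15N and nitrogen concentration tell the same story.

Application to green plants is still preliminary. If ε is close to zero, you have no support, though mineral nitrogen could be diluting a fungal contribution. If it is large, you still cannot infer carbon transfer or how heavily the plant relies on its partner. Demonstrating the transfer itself takes isotope labelling.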